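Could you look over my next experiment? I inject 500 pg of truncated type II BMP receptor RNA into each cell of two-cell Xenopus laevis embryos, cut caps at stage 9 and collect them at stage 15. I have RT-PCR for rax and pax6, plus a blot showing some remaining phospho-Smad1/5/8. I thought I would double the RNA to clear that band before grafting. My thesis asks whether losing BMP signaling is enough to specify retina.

Go down in dose. Your receptor may already suppress Activin/Nodal–Smad2 more strongly than BMP, and losing both favors retina, so doubling it could give BMP undeserved credit.

Inject 0, 30, 60, 125, 250 and 500 pg per cell in three clutches. At stage 15, blot phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Phospho-Smad2 is faint, so use phosphatase inhibitors, load 20–75 µg and include a 100 µM SB431542 control. Divide each treated phospho-Smad/loading ratio by its matched control ratio, checking that totals hold steady.

Take the strongest BMP inhibition that leaves phospho-Smad2 within control variation, even if your band persists. Then graft control, receptor, SB431542 and combined groups. There may be no qualifying dose, in which case switch reagents or write it up as dual inhibition.

The evidence is thin and labs disagree, so let your blots decide. If your thesis extends to adherent human embryonic stem cells, test with and without Activin/Nodal inhibition, because prolonged dual blockade can repress their eye-field genes.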